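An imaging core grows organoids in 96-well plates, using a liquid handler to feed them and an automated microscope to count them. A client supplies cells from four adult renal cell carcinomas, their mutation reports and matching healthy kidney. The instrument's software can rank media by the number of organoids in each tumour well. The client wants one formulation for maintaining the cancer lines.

**1. Is the medium with the highest count the right choice?**

It may not be, because the microscope also counts normal organoids growing in tumour wells. A83-01 and R-spondin1 encourage those contaminants and are generally unnecessary for the carcinoma. The best starting candidate excludes both and retains EGF.

**2. How should the plates be arranged and analysed?**

Dispense equal cell numbers from every tumour and healthy sample into complete medium and into each single-factor dropout. On day 14, calculate dropout count divided by complete-medium count within each sample. An omission is selective when the tumour value is close to one and the healthy value is clearly lower. Review the images for cystic change, then try the omissions together over several passages. Confirm tumour identity by genotyping, since separate wells cannot show how strongly a mixture will be protected.

**3. Could the mutation reports replace some wells?**

No, because drivers predict these requirements poorly. VHL-deficient cells make EGFR ligands, for example, yet removing EGF usually impairs their ability to form organoids.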